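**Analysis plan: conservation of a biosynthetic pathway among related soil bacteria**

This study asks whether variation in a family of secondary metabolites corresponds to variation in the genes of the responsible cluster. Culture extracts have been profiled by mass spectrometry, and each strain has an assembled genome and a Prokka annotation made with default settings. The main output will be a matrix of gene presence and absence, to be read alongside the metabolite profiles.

All strains, including references, will enter antiSMASH as nucleotide FASTA files without annotation, using `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. We will derive the matrix from these fresh gene calls, grouping them by protein similarity and position in the cluster.

We will not use the Prokka files as input, because default Prokka excludes coding sequences that overlap predicted RNAs, even a poorly supported antisense tRNA. antiSMASH accepts supplied annotations even when gene finding is enabled. A conserved enzyme could thus be scored as lost and wrongly linked to a change in chemistry.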